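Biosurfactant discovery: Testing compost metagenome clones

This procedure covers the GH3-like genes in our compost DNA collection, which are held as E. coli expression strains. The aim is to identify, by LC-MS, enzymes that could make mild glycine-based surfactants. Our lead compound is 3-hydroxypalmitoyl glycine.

1. Screen lysates first, because active enzymes can yield nothing detectable in living E. coli.
2. Sonicate palmitate and 3-hydroxypalmitate separately with Triton X-100 to disperse them. Include both, since the hydroxy acid may barely register.
3. Incubate each at 10 mM with lysate, 5–10 mM ATP, 10 mM MgCl₂ and glycine (pH 8, 30°C, 30–60 minutes). Try 1 mM glycine and vary it, as these conditions are adapted from one ornithine enzyme.
4. Extract the lipids and seek both conjugates (palmitoyl glycine gives [M−H]⁻ 312.254). Use empty-vector and no-ATP reactions to exclude background.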